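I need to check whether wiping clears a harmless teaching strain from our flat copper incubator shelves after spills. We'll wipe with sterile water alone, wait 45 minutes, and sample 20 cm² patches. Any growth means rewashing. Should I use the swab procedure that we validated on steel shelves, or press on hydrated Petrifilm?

Disinfectant carried onto the plates is the obvious worry, but we're using only water.

What concerns me more is trusting a detection limit from another material. Such limits assume that the original recovery still holds. Egg allergen tests can wrongly clear food in a similar way, when recovery from a concentrated reference is assumed for traces. My steel validation could likewise overstate what swabs find, and pass shelves that need washing.

On copper, contact film typically yields 100–1,000 times more colonies than swabs, even though they're close on steel. Injured cells probably recover on the gel but die during swabbing, so a blank swab could conceal hundreds.

I'll use the film. I'll include an unwiped, inoculated copper patch at the same 45 minutes, which should grow if the test is informative, and rewash whenever a wiped patch gives a colony.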